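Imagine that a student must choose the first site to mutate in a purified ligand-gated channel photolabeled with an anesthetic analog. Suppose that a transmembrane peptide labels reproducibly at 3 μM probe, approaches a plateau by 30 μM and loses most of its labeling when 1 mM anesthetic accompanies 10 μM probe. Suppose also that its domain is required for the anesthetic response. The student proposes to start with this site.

**1. When can choosing sites by competition mislead?**

It can mislead when an adduct is discarded because the parent drug fails to reduce it. That would lose the AziPm adduct on S6 of detergent-solubilized HCN1, which excess propofol does not clearly reduce although a probable propofol site lies beside it. Such adducts are worth retaining for comparison with independent evidence.

**2. Does that concern affect this choice?**

It does not, because the anesthetic removes most of this peptide's labeling. The site also labels at low concentration and plateaus, and its domain is needed for the response. A strict filter and a ranked list would both favor it, so the ordinary reading is correct.

**3. What should the student do next?**

The student should locate the modified residue, substitute it and nearby pocket-facing residues one at a time, and confirm that the mutants still form working channels. Comparing their anesthetic concentration-response curves with wild type will test whether the site matters for function. The student should pursue this site first, as proposed.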